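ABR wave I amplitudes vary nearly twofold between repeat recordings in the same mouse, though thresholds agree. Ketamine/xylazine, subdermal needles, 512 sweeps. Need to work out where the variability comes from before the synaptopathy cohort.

Electrode placement is my best bet, followed by the sound level reaching the ear, then temperature and anesthetic depth. All can change wave I amplitude substantially while thresholds, read in 5 or 10 dB steps, appear stable.

You can separate these in one session with two or three mice. At a fixed stimulus, say 16 kHz at 80 dB SPL, record three averages without touching anything. Then reinsert the needles three times, and finally reposition the speaker three times with the needles left alone. Repeat the untouched recording at intervals to catch drift. The step that adds the most scatter is your main source.

If it is the needles, standardize their position and depth, with one at the vertex, one just below and behind the pinna near the bulla, and the ground at the rump. The ear needle matters most for wave I. Mark the insertion depth, tape down the leads, and keep impedances below about 3 kilohms and closely matched. If it is the sound, fix the head angle and speaker distance with a jig, or use a closed coupler calibrated in the ear, and check that the canal is clear.

Steady drift, especially with lengthening latencies, suggests cooling. Hold rectal temperature near 37 °C with a feedback pad, start at a consistent time after injection, and keep the stimulus order fixed. Random scatter between untouched runs means residual noise, often heartbeat or muscle activity as anesthesia lightens. Check anesthetic depth, enable artifact rejection and use 1,024 sweeps, though doubling only cuts noise by about 30%.

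Keep filters constant, typically 300 to 3,000 Hz, alternate polarity, and measure from P1 to the following trough, blind to group, taking care not to pick the summating potential shoulder. Aim for repeats within roughly 10 to 20% on separate days before starting the cohort. If you can't get there, average two independent needle placements per session across 60 to 80 dB, and size the groups from the remaining variance.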